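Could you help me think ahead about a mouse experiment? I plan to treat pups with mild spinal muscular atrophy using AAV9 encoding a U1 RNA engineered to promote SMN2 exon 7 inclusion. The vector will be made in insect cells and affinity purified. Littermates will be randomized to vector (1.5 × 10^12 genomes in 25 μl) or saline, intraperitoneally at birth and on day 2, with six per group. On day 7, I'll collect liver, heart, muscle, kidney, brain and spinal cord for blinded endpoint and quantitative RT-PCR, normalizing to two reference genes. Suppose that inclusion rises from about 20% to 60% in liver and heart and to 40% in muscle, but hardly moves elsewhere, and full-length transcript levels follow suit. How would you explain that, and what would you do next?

The vector brings more than its targeting sequence. Capsids, vector DNA and any insect-cell or affinity-column residues can provoke inflammation, and the dose is high, roughly 10^15 genomes per kilogram per injection. Saline controls for the needle, fluid and handling, but not for these. However, cellular stress tends to worsen SMN2 exon 7 skipping, making it a poor explanation for tripled inclusion.

Extra U1 also binds Sm proteins and could alter splicing generally. Yet cells already contain roughly a million U1 molecules, and exon 7 is skipped despite that abundance. More scaffold without improved pairing is unlikely to add 40 percentage points.

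Extraction and amplification have their own effects. Endpoint PCR can favour the shorter, skipped product, and treatment could shift a reference gene. Neither plausibly explains matching increases in both an internal isoform ratio and full-length transcript normalized to two genes.

The likeliest explanation is genuine splicing correction that follows vector delivery. Intraperitoneal AAV9 readily reaches liver, heart and muscle, whereas kidney is transduced poorly and this route delivers much less to brain and spinal cord. Bulk extraction could also conceal correction in a minority of cells, such as motor neurons.

The next step is to measure vector genomes and engineered U1 RNA in each tissue, using DNase and no-reverse-transcriptase controls for the RNA, and to confirm increased SMN protein. Low U1 expression in unresponsive tissues would support limited delivery and justify intracerebroventricular dosing for the nervous system. A non-targeting U1 vector in that follow-up would formally establish sequence specificity.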